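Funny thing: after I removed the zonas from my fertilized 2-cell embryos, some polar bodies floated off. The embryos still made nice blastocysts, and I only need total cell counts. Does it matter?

No, it doesn't matter for total cell counts. The zona is much of what keeps polar bodies in place, so some routinely drift off when you remove it. They don't normally contribute cells to the embryo, and your nice blastocysts show that development was fine. You would only miss them if you needed a landmark for orientation or material for genotyping.

When you count, leave out any polar body that stayed attached, since the second one can survive to the blastocyst stage and will take up DAPI or Hoechst. It usually appears as a small, bright, condensed nucleus on the outer surface. Fix all groups at the same time after hCG, take z-stacks at about 2 µm steps, and count each mitotic figure as one cell.

Zona-free embryos are sticky, so keep them apart in culture to stop them aggregating and doubling your count, and add about 0.1% PVP or BSA to the washes so you don't lose them in the pipette.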